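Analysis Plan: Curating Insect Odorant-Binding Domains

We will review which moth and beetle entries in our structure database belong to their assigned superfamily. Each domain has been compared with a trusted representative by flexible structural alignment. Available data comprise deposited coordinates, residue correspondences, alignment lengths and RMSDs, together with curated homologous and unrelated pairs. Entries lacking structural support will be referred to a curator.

The natural first choice is to threshold the RMSD reported after bending. However, even restricted, penalized bending also shrinks decoy RMSDs, letting misfiled entries pass. We will therefore reuse only the N correspondences, computing RMSD from a single rigid fit of the deposited Cα coordinates without excluding outliers. Entries will be flagged when RMSD − mN exceeds a threshold, with both parameters trained for maximum decoy rejection at 90% sensitivity. As the benefit's size is unknown, we will compare both RMSDs on withheld superfamilies at that sensitivity. Curators will check flagged entries for hinge motion.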